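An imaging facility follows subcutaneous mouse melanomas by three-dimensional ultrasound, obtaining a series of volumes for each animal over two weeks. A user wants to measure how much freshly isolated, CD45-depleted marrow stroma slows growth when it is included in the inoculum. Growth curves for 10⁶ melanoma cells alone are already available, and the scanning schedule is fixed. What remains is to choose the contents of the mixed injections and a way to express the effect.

Center the design on one stromal cell per ten tumor cells, and move down to that ratio after any null at parity or above. The reasoning follows from what a scan records.

Let r be stromal cells divided by tumor cells at injection, and let V(r) be mean final volume. Suppression relative to concurrent controls is S(r) = 1 − V(r)/V(0).

Each volume reflects the net action of a mixed cell population. Testing only a generous dose assumes that S never falls as r rises, for only then would S(2) = 0 exclude suppression at smaller doses. Yet S can be substantial at 0.1, small at 1, and about zero at 2. Opposing subpopulations are one unproven explanation. Better imaging cannot recover an effect that the dose has removed.

It follows that S(0.1) must be measured directly. Combine 10⁶ melanoma cells with 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells in about twelve mice apiece. With tumor number fixed, this cannot distinguish ratio from absolute stromal dose. Support across laboratories is uneven, so check the best ratio in a second experiment.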